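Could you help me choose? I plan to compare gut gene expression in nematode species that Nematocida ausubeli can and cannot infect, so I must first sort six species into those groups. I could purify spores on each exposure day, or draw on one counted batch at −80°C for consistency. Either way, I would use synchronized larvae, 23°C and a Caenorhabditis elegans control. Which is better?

Your second option assumes that a temperature step leaves the material equivalent to what went in. Yet the components of a preparation differ in tolerance, and the hardy ones can hide the loss of others. Cell biologists meet this when they heat serum: the signalling protein Wnt3a persists in their cultures, but its carrier-bound form dwindles, probably because the carrier is damaged.

For you, what persists may be infection of C. elegans, and what dwindles may be infection of a reluctant host. That species would land in the wrong group and blur your expression comparison.

So purify on the day. Storage at −80°C can abolish infection of a marginal host, and a good control doesn't show otherwise. The evidence comes from a single host species, and no safe storage time is known. Split each never-frozen preparation equally across all six species and the control, include a higher dose, and look at 72 and 120 hours before assigning any species to the uninfected group.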